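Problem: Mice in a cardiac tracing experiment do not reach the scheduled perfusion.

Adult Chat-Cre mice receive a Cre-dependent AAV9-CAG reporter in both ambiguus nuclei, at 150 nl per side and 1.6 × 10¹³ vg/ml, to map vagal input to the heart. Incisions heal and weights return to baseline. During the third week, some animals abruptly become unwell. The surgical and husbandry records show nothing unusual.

Likely cause: The timing fits the delayed toxicity reported for AAV in the ventrolateral medulla. Its mechanism is unknown. Refining the surgery leaves the viral dose unchanged, and harvesting earlier may leave cardiac axons poorly filled.

Immediate action: Contact veterinary staff, apply your humane endpoints, and examine every injected animal.

Correction: For future surgeries, dilute the stock tenfold with cold sterile PBS to 1.6 × 10¹² vg/ml. Treat just the right nucleus, using three 50 nl injections separated rostrocaudally by roughly 300 µm. Allow five minutes before retracting each time. Each mouse then receives 2.4 × 10⁸ vg instead of 4.8 × 10⁹. Keep perfusion at three to four weeks, and reveal the axons in sections with reporter and PGP9.5 antibodies plus 0.1% Sudan Black.

Verification: This titer is a starting point, with no proven safety margin. Follow a small group to the endpoint, logging weight, breathing and activity daily, and go lower if late illness recurs. Repeat that check whenever the vector or lot changes.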